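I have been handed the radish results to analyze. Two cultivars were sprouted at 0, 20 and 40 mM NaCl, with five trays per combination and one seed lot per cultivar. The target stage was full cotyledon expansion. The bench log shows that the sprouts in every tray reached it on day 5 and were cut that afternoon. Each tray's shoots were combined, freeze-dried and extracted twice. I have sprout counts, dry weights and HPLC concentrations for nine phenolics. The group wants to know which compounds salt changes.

My first question is whether one combined sample fairly represents a tray. It can mislead when a lot germinates unevenly and picks made a week or so apart share a bag. Those sprouts may look alike while differing in phenolics more than the treatments do, and they may respond differently to salt. Salt can also push more of the harvest into the late pick, moving the average by itself. With such a lot, I would want early and late sprouts sampled separately and cohort included in the model.

Here, though, everything was ready on day 5, including the trays at 40 mM. There is no late group whose share could have changed. One combined sample per tray is right, and I can do the ordinary analysis.

1. I will check the blanks and calibration ranges, then put all concentrations on a dry-mass basis, since salt can alter water content.
2. I will average the duplicate extractions. The tray received the treatment, so I have 30 independent values per compound.
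3. I will sum the compounds within each chemical class and keep the individual values too, because opposite changes can cancel in a total.
4. For each compound and class, I will fit salt, cultivar and their interaction. With one value per tray, I do not need a random tray effect.
5. I will inspect the residuals and take logarithms if their spread grows with the mean.
6. I will compare each salt level with its own cultivar's control, adjusting for multiple comparisons.
7. I will report the differences with confidence intervals, alongside sprout counts and dry yield, so that any loss of growth is visible.

In the methods, I will state that all treatments reached the harvest stage on the same day and that each sample represents one whole tray.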